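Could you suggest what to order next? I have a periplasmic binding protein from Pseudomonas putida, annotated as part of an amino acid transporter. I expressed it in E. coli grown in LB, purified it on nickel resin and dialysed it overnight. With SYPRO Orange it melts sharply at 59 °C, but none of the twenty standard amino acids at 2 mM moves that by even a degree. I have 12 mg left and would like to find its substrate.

Hold the order, because your ligand may already be on that plate. These proteins can keep a host metabolite through purification and show no shift with their true ligand, then shift by around 10 °C after exhaustive dialysis. Equilibrium theory says 2 mM should stabilise occupied protein too, but that prediction is no safe reason to skip stripping.

1. Dialyse against four successive changes of buffer, stirring hard. One bath can fail because released ligand rebinds.
2. Repeat the same twenty amino acids at 1–2 mM with 20–40 µM protein. This retest matters most.
3. If nothing moves, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and rescreen.
4. Take shifts of about 2 °C or more, plus related compounds, to isothermal titration calorimetry.
5. If stripped protein stays unresponsive, cover the remaining amino acids and then try other classes.

The evidence comes from few proteins, so run an untreated aliquot alongside. A lower baseline melting temperature after dialysis would support ligand removal.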